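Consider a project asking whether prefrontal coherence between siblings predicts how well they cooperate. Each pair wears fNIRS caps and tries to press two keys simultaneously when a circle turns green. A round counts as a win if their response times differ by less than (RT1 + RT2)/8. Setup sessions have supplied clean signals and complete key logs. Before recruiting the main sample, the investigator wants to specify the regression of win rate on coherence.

Narrow the winning margin smoothly for fast responses before collecting data for this regression. Quick reactions are naturally alike, so siblings who ignore each other can win most rounds under the current rule. The regression would then partly be predicting who raced.

Measure each RT in seconds from the cue. Below 1.6 s, calculate A = (exp(RT) − 1)/2.5, and otherwise let A = RT. Award a win when |RT1 − RT2| < (A1 + A2)/8. The gap stays in raw time, since compressing it would undo the penalty. At 0.3 s, the margin shrinks from 75 to 35 ms.

Tell participants to press together and that responding quickly makes the task harder, but withhold the formula and breakpoint. Allow 5 s for planning and 6 s for responding, and penalize premature or missing presses.

Evidence for this adjustment is thin, results differ between laboratories, and it has not been shown to raise coherence. Check it by piloting racing pairs against coordinating pairs. If racers win equally often, tighten the fast margins while keeping the curve nearly continuous. Then fit the regression, examining raw gaps alongside wins.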